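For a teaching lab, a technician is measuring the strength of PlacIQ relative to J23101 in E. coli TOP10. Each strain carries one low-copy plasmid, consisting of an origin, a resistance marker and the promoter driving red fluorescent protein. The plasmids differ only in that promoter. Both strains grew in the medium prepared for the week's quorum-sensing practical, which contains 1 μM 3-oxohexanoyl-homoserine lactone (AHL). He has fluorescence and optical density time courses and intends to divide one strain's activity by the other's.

**1. When does AHL make J23101 an unreliable reference?**

The trouble arises when the reference cells also contain LuxR. Together, LuxR and AHL can repress J23101, which shrinks the denominator and inflates relative promoter units (RPU). Such cells need to be grown without AHL to serve as a reference.

**2. Does that apply to these cultures?**

It does not, because neither plasmid carries luxR and TOP10 has no copy of its own. AHL alone is not known to repress J23101. The reference grown in the same medium is therefore the right one, and the technician needs no extra cultures or correction.

**3. How should he calculate the result?**

He should proceed as he intended. For each strain, he subtracts background from fluorescence F and optical density OD, calculates S = (dF/dt)/OD, and averages it over exponential growth. The strength of PlacIQ in RPU is then S(PlacIQ)/S(J23101). He reports that value with the variation among replicates, noting that both strains received 1 μM AHL and lacked LuxR.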